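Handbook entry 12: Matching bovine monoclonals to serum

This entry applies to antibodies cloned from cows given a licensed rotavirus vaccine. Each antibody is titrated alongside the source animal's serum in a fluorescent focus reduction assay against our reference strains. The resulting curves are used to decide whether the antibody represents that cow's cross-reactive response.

Use absolute IC20 throughout whenever several curves plateau near or below 50%.

1. Fit plateaus freely, because IC50 scoring mistakes partial neutralization for resistance and can discard a representative antibody.
2. Record the concentration reproducibly giving 20% fewer foci, which captures partial activity.
3. Check that irrelevant antibody stays negative and weak antibodies stay narrow, since this cutoff is unproven for rotavirus. Raise it above any control noise.
4. Compare with serum ID50. Shared positives and a strong inverse rank correlation suggest a common target, without demonstrating protection.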